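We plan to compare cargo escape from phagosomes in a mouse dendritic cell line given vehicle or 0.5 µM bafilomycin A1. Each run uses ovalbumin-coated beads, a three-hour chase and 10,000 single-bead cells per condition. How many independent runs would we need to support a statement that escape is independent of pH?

Any such calculation takes the inhibited group as a true zero. Suppression often leaves a remainder, and a sensitive system responds to it in every replicate. Uninduced genes for importing and activating benzoate, for instance, can be unclonable in E. coli, probably because a trickle of expression ties up a scarce cofactor.

Here the trickle would be protons. If mild acidity suffices for escape, more runs merely tighten the error bars around a misleading null.

No number of these runs can establish more than that strong acidification is unnecessary, because 0.5 µM bafilomycin can leave some acidification and allow escape that ammonium chloride stops. Reports conflict, so spend the first run checking your cells with pHrodo beads. Estimate the remainder as (drug signal − starting signal)/(vehicle signal − starting signal). Add a third group with the lowest ammonium chloride concentration that holds the signal flat, and titrate bead cargo at constant total protein to learn what reduction is detectable. Then choose the replicate number for all three groups.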